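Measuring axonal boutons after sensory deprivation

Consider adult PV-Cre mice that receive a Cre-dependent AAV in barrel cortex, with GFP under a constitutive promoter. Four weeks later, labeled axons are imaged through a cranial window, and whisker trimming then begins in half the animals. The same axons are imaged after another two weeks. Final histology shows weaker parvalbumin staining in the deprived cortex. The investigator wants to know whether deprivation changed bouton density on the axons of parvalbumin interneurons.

Define the sample from the baseline images, and follow every selected axon segment into the second session. For each segment, divide bouton number by length and subtract the baseline density from the final density. Average these changes within each mouse, then compare trimmed and untrimmed animals. Score the images blind, and report any segments that disappear.

A fall in the driver's marker complicates viral targeting when the vector arrives after suppression. Access then depends on whether the affected neurons still contain Cre, as recently silenced cells can. Such experiments need Cre staining in treated tissue at the injection age, followed by prompt delivery of a fast vector.

In this example, the axons were already fluorescent before any whisker was trimmed. Recombination is stable, and the vector's own promoter maintains GFP without further need for Cre. Ordinary AAV labeling is therefore appropriate, and there is no injection window to map. The standard controls suffice: measure driver specificity in untrimmed mice and check leak in Cre-negative mice.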